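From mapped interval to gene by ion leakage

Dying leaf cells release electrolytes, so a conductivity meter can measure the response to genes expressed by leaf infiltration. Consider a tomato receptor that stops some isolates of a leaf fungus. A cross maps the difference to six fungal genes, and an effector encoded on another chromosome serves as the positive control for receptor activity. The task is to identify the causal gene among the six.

Such intervals arise only from differences between the parents. Both may carry the recognised effector, with the interval encoding a suppressor that simple candidate–receptor pairs cannot reveal. In the first experiment, therefore, infiltrate each parental allele with receptor plus a fixed dose of effector, as well as with receptor alone. Balance mixtures with a neutral construct and include receptor-free controls. Suppression is indicated when only the colonising allele lowers leakage below the receptor-plus-effector reference and neither allele alters the baseline. Receptor-dependent leakage caused only by the blocked isolate's allele indicates ordinary recognition.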